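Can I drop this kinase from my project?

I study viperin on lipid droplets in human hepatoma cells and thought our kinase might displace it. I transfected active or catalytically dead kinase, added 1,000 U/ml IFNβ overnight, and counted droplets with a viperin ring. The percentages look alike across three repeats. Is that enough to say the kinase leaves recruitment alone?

Best answer: Most people would count more droplets, but that preserves two blind spots. Heavy induction may make enough viperin to swamp the kinase, and a much fainter ring still counts as a ring.

Dilute IFNβ in threefold steps on control cells to find the lowest dose giving reliable rings. Compare your constructs there, slightly higher, and at 1,000 U/ml. Pick droplets using a lipid dye and measure background-subtracted viperin intensity around each at one unsaturated exposure. Masking is unproven in your system, but drop the kinase only if intensities match throughout.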